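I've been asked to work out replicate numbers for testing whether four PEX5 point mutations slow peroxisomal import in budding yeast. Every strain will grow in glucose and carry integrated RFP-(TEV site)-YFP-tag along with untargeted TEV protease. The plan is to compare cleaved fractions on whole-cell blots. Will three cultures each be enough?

Before counting cultures, I notice that we're using a total amount of product to infer what happened before a transport step. If the enzyme travels with its substrate, product keeps forming afterwards, and replicates only make the wrong number more precise.

Peroxisomes accept folded complexes, so TEV probably goes in on the reporter and cuts it there. Blots can miss large differences between tags, and I suspect they could make a slow receptor look normal too.

I should replicate a measurement of where the RFP lands, since an early cut leaves it cytosolic and a late cut leaves it peroxisomal. First I'll titrate protease about a hundredfold, plus none, to find a shared level with both pools measurable. Then I'll locate peroxisomes by YFP in confocal images and take the background-corrected ratio of peroxisomal to cytosolic RFP, checking that the mutants keep punctate YFP and similar peroxisome volume. Three cultures each will do for a pilot, and the scatter in that ratio will set the final number.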